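If you test tap water for mycobacteria, you naturally assume that colonies surviving your disinfectant pretreatment are mycobacteria. But the treatment only thins out competitors, and in stagnant water their survivors can fill the plate. Until you identify colonies, you may even rank buildings wrongly. You have counted everything that responds, under one name.

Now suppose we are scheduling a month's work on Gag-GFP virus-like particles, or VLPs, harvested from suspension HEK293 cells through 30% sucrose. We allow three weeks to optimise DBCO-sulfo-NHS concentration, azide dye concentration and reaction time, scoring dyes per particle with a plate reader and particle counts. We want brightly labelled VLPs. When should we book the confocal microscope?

Again we are ranking by a pooled score, which rises whichever contributor raises it. Our competing organisms are extracellular vesicles, which pass through the sucrose and offer amines of their own. We might spend three weeks perfecting vesicle labelling.

No analogy tells you how lopsided this is. Although the same cells release both, the less numerous vesicles can take almost all the dye, leaving some 95% of VLPs without detectable label even after optimisation.

So book the microscope for week one. Count the Gag spots that have a dye peak within about 200 nanometres. That same week, label matched vesicles from mock-transfected cells, and see whether they account for the bulk signal. If both checks point to vesicles, give the remaining weeks to testing another route, such as genetic display.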